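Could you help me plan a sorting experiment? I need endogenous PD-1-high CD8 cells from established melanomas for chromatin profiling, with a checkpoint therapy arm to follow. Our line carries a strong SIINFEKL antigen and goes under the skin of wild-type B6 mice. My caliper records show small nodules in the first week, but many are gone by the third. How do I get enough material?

The usual fix is injecting more cells, but early CD8 responses can reject those too. Instead, inject one 200 µg intraperitoneal dose of depleting anti-CD8 on implantation day. Tumors can then grow in every mouse. Sort at about three weeks, once blood confirms recovery, expecting plentiful infiltrating CD8 cells bearing exhaustion markers. Support is limited to one model, so compare with isotype-treated mice first.

For the therapy arm, treat undepleted mice too and stain tumor-specific cells for CD103. Briefly blocking early immunity can prevent radiation plus anti-CTLA4 cures, although a start three weeks after anti-CD8 is untested.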